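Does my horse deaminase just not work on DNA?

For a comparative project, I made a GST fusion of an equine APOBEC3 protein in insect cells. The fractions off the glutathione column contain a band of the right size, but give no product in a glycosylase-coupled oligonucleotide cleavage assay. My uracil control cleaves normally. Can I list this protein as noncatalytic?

Best answer: Not yet, because you have only tested eluted protein. A human relative, GST-tagged APOBEC3H haplotype I from insect cells, can work on glutathione resin yet show nothing once released. That observation concerns one construct, so it is only a possibility for yours, but checking is easy. Capture a new batch, wash it, and add your oligonucleotide straight to half the beads, keeping them suspended. Elute the other half and assay a matching amount of protein. Include catalytic-mutant beads as a negative control. Product from the bound wild type alone implicates elution.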